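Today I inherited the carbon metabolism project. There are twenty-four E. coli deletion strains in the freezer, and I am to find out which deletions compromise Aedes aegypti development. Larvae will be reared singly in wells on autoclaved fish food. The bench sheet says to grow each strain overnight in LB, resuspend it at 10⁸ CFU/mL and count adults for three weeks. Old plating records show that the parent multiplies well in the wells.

What catches my eye is 10⁸ CFU/mL of LB-grown cells. Larvae digest bacteria, so I would be serving a meal made in rich broth, which could cover for whatever a mutant cannot do on fish food. Even a strain that ought to lose a third or half of its larvae might look normal. I would never retest it, since it would never become a hit. All twenty-four therefore need a low start.

First I will pilot the parent at 10³, 10⁴, 10⁶ and 10⁸ CFU/mL, with axenic wells and a known defective mutant if we own one. I will take the lowest reliable dose, expecting 10³. The feeding explanation is unproven and the evidence is narrow, so I want this check in our hands.

I will wash the cultures and dilute them serially in sterile water. The volume to add is target density times final volume divided by stock density. Diluting 10⁹ CFU/mL 10,000-fold gives 10⁵, and I need 500 µL of that in a final 50 mL. I will plate each suspension to verify it and give every well the same ration. A parallel set at 10⁸ will test for rescue.

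What if some mutants barely grow? I can measure that by plating water over time and washed larvae, including fourth instars, from spare wells. Any strain unable to multiply in the water is unsuited to this design.

I will record adults, stalled larvae, dead pupae and development time. Adulthood goes into a binomial mixed model with independent experiment as a random effect, plus flask if we ever rear in groups.

Poor development with normal counts will suggest a metabolic contribution, which I must confirm by complementation. Recovery at 10⁸ would fit compensation by biomass. Poor development with low counts will need intermediate doses. I will call nothing dispensable on a high-dose result alone.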